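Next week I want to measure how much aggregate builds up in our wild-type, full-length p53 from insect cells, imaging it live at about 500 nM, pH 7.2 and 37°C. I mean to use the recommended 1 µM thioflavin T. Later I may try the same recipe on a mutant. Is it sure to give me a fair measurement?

A dye that is present during assembly is part of the reaction, and its concentration can change the amount I measure. With this p53, 10 or 20 µM ThT lowers the aggregation detected. At 1 µM, individual aggregates show up and their formation is not significantly changed. My wild-type run sits within those conditions, so I can go ahead confidently.

That assurance doesn't automatically extend to the mutant. For it, I'll grow solvent-matched reactions with zero, 1 and 10 µM dye and photograph the dyed pair at the endpoint. Then I'll wash all three coverslips alike, restain at 1 µM and image at once. The aggregates grown without dye must show clearly, since they are my yardstick.

Falling short of them would point to inhibition. If the 10 µM sample starts out weaker than the 1 µM sample but matches the yardstick after restaining, that would point to a detection problem.

I'll use 1 µM for wild type, and give the mutant the lowest clearly readable dose that matches its own dye-free reaction.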